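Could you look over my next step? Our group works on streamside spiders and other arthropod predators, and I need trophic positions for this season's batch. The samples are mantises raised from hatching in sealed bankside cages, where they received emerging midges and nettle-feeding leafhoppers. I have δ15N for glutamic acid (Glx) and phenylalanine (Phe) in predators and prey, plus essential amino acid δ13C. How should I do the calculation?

A rushed answer using only a land-plant baseline would put these animals too high, because any algal protein from the midges raises the starting Glx−Phe difference. Borrowing a spider equation would add another 0.75 of a level in error.

That equation is needed when a spider forms a step in the chain, since spiders seem to add about 1.9‰ to the difference instead of 7.6‰. Your predators are mantises caged with insect food, so there is no spider step. Use the ordinary calculation.

1. Estimate each animal's algal protein fraction, f, from the carbon data. Any protein that the midges drew from leaf litter counts as terrestrial.
2. Calculate β = 3.4f − 8.4(1 − f).
3. For predators and prey alike, calculate trophic position as 1 + (δ15N_Glx − δ15N_Phe − β)/7.64.
4. Propagate the uncertainties, paying particular attention to f, where being off by 0.1 costs about 0.15 of a level.

Finally, confirm that the mantises lie roughly one level above the mixture they ate.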